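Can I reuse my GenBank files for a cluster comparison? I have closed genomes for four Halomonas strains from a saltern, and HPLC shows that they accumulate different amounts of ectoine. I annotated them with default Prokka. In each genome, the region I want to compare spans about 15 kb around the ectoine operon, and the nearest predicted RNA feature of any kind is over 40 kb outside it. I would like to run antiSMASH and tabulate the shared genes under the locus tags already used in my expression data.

**Best answer**

Yes, run antiSMASH directly on your GenBank files and keep your tags:

`antismash --taxon bacteria --genefinding-tool none --cb-knownclusters --output-dir saltern1 saltern1.gbk`

The time to be wary of default Prokka input is when an RNA has been predicted within the region being compared. Prokka throws out coding sequences that overlap RNAs, even an unconvincing tRNA on the opposite strand, and antiSMASH then shows the gene as missing. You would avoid that by letting antiSMASH call genes on the unannotated assembly.

However, the RNA responsible stays in the annotation, and your nearest one is more than 40 kb away in every strain. It cannot overlap these genes, so that filter has removed nothing from your region.

After the four runs, carry on in the ordinary way:

1. Find the ectoine region in each result and check that it covers the interval you care about. If antiSMASH draws narrower boundaries, take the remaining genes from your GenBank files.

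2. Look at the KnownClusterBlast matches and borrow curated gene names and functions from characterised relatives. If you add other genomes later, assess their annotations separately.

3. Assign table rows using protein similarity and gene order. Product names alone are unreliable, because equivalent proteins can receive different descriptions.

4. For each empty cell, search that genome with tblastn using the protein from another strain, and examine the DNA between the expected neighbours. This is normal practice for distinguishing a deletion from a frameshift or a gene located elsewhere.

5. Enter each gene as present, disrupted or absent, noting any copies outside the cluster. Your genomes are closed, so nothing should be unresolved because of a contig end.

Bear in mind that all four strains may have the same genes. Ectoine levels also depend on salinity, regulation and degradation, so your expression data may explain more than the table does.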